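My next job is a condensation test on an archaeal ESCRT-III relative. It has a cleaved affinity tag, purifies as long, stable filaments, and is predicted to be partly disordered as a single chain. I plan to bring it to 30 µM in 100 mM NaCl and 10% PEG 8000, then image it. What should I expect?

The chains will enter this test already bound to one another. Where flexible regions are folded into a larger structure, they are probably unavailable for condensation, and crowding can clump the structures whole. I therefore suspect I'll see tangled filaments, and could wrongly write off subunits that are able to form droplets. Whether these particular subunits can do so is unknown.

To find out, I need to dismantle the filaments first. I'll titrate urea, following size by light scattering and folding by circular dichroism, and choose the lowest concentration that releases subunits with their core intact. About 3 M suits one bacterial relative, but if this core unfolds first, urea is unusable. Otherwise it goes in before PEG and salt and stays in the final sample. Droplets from a mutant that can't polymerise, tested without urea, would point to disassembly rather than denaturation.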